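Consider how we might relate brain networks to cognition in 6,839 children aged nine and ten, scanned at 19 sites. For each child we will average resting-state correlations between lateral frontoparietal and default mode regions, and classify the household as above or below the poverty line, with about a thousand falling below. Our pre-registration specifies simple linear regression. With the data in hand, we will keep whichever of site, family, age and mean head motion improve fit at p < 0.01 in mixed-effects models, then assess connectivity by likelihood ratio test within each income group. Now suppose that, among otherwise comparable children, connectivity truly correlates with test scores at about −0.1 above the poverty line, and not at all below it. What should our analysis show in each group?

Simple linear regression was built for independent observations from a common population. Children recruited at 19 sites, some presumably siblings, do not quite fit that description, because they share scanners, neighbourhoods and families. Ignoring this could understate uncertainty or let site differences pose as a connectivity effect. The mixed models address it directly, however, and with thousands of children any substantial site or family variance should pass the selection threshold. Even if clustering reduced the effective sample by a third, a correlation of −0.1 in the larger group would remain roughly six standard errors from zero.

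Selecting covariates by significance can also leave confounding behind, particularly in small samples. Here there are only four candidates. Among about 5,800 children, a covariate correlating with scores at roughly 0.035 would be retained, and among a thousand the threshold is roughly 0.08. An omitted variable near that limit, even one correlating with connectivity at 0.2, would bias the estimate by less than 0.02. That is too little to alter the expected pattern. The likelihood ratio test's large-sample approximation is also comfortable for one fixed effect, provided the nested models use maximum likelihood and the same children.

The analysis should therefore recover what is there. Above the poverty line, expect a standardised association near −0.1, with a rough 95% interval of −0.13 to −0.07 and a likelihood ratio chi-square of roughly 40 to 60, highly significant despite explaining only about 1% of variance. Below it, expect an estimate within about 0.06 of zero and a nonsignificant test about 95% of the time at the 0.05 level. Any claim that the slopes differ should rest on a group-by-connectivity interaction, which would have roughly 80% power. The mixed models should be reported as a departure from the pre-registration, alongside the registered regression.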